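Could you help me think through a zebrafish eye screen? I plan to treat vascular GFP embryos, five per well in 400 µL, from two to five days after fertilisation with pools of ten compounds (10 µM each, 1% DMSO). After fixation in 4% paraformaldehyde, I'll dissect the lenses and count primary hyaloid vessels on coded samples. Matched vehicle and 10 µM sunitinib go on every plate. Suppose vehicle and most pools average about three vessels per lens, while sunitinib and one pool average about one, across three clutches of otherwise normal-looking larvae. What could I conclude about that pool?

Let's follow one embryo. At two days, its hyaloid vessels have reached the back of the lens and are starting to organise into a basket. We move it into the well, where DMSO enters quickly and the ten compounds accumulate at their own rates. Could three days in 1% DMSO stunt those vessels? Its vehicle siblings experience the same exposure and still make about three, as do larvae in most other pools. Solvent would have to remove two thirds of the vessels in just these wells, so it can't explain the result, although it may help compounds get in.

Over the next three days, our larva lives on yolk and shares 400 µL with four others. Oxygen diffuses in and waste builds up, much as in every other well. It also carries a nominal 100 µM of compounds, but the inactive pools show that this load alone is tolerated. Might this particular mixture make it sick or slow its development? A general insult large enough to take us from three vessels to one would probably also produce small eyes, oedema or poor circulation. Normal-looking larvae across three clutches make that unlikely, and we can check lens diameter on the same samples.

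At five days, fixation stops the vessels remodelling, and we lift out the lens. We could tear off a branch, but with coded samples, handling shouldn't repeatedly single out one pool and sunitinib. What we count should reflect what the living larva had.

So we can conclude that this pool is a reproducible hit, reducing primary hyaloid vessel number by about two thirds, similar to sunitinib under these conditions, without obvious toxicity. We don't yet know whether one compound or a combination is responsible, or whether it shares sunitinib's mechanism. Next we test all ten individually at 10 µM in 1% DMSO, then run a dose response on fresh stock of any active. If none works alone, we try leave-one-out pools.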